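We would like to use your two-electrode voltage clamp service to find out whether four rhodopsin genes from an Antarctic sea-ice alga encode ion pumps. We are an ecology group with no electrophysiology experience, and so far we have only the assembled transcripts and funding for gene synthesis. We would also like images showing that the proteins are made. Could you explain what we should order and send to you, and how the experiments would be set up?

Order each gene in two versions, codon-optimized for Xenopus and ready-cloned in an oocyte vector such as pGEMHE. One should be untagged, because a C-terminal tag, even a small one, can silence some working pumps. The other, for imaging and better surface delivery, should contain an N-terminal leader (residues 1 to 105 of the rat gastric H+/K+-ATPase β-subunit, then the first ten of Coccomyxa rhodopsin), your gene, the Kir2.1 trafficking signal, YFP and the Kir2.1 ER export signal, in that order. Neither is sure to work, so we would compare them side by side. Include a known pump, such as Coccomyxa rhodopsin, as a positive control.

Before ordering, email us the sequences so we can check for seven complete helices, the retinal-binding lysine, targeting peptides that need trimming and a unique linearization site. Then send about 10 µg of each sequence-verified plasmid, with its map, at room temperature.

We would make RNA, inject about 30 ng per frog oocyte, and incubate for three to five days with all-trans retinal, the chromophore. We then record currents under blue, green and orange light, using about ten oocytes per construct from two frogs, plus uninjected controls. A pump drives sustained current in one direction across the tested voltages, whereas a channel's current reverses as the ion gradient predicts. Changing pH, sodium and chloride helps identify the ion.

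Confocal images of YFP at the cell's edge would show that the protein is made and probably at the surface, but not that it works. Since yours may be cold-adapted, we would also try cooler incubation and recording. A gene giving no current could still encode a pump, so we would next try trimmed versions or untagged expression in E. coli.

Allow roughly two months after synthesis.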